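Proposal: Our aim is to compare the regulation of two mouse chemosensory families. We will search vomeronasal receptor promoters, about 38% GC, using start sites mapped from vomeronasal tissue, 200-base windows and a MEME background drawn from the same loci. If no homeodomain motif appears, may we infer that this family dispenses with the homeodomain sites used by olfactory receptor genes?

Review: Readers will wonder whether the windows cover the true promoters, but start sites mapped in the right tissue answer that.

My concern is that the yardstick is cut from the same skewed material as the sample. Anything real that shares the skew is then largely expected already, and its small surplus gets lost among the many patterns searched.

Homeodomain sites are AT-rich, like these loci. A local background can miss them even in olfactory receptor promoters, where they are known to matter. I suspect the same risk here, so you could report a difference between families that does not exist.

Search under both the local background and one from all mouse promoters, including olfactory receptor promoters as a positive control. Pool the candidates and add known homeodomain matrices. Then deal with composition through separate tests, corrected for motif number: enrichment over 10,000 dinucleotide-preserving shuffles, excess over the adjacent upstream window, and conservation relative to other promoter bases. A negative result carries weight only if the control's sites are recovered.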